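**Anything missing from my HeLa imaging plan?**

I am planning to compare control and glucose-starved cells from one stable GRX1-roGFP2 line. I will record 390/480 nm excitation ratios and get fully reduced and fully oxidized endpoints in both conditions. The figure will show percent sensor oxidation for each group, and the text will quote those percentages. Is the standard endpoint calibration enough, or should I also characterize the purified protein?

**Best answer:** The standard calibration is enough for that figure.

Purified protein becomes useful when you want absolute potentials in millivolts, or want to compare potentials from different constructs. Those calculations need a midpoint, and purified GRX1-roGFP2 titrates roughly 10 mV more negative than free roGFP2. Borrowing the usual −280 mV may then give values about 10 mV too oxidizing, so you would measure and report your own construct's midpoint. It is still unclear whether the shift applies in cells or reflects a bias in the titration.

You are reporting percent oxidation of a single construct, and no midpoint appears in that calculation:

OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]

R is your 390/480 ratio, Rred and Rox are the endpoint ratios, and k is the oxidized intensity divided by the reduced intensity at 480 nm. However the midpoint question turns out, your percentages will be the same.

Keep the imaging settings fixed between samples and endpoints, multiply OxD by 100, and plot the two groups as planned. Skip the purification.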